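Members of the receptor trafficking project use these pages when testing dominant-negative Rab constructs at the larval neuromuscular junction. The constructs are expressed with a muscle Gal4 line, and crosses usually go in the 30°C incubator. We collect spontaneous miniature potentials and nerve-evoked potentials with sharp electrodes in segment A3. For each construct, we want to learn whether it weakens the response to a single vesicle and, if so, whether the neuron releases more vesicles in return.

Steps 1, 4 and 6 have the greatest influence on your conclusion.

1. Set up driver/+ larvae alongside wild-type, construct-only and experimental larvae at each temperature. The driver has its own phenotype, which at 30°C can mean miniatures about a third smaller and release about half again as high. Use 25°C whenever expression allows, but keep this control, because an offset can remain.
2. Divide each junction's mean evoked potential by its mean miniature potential. This gives quantal content, which exposes compensation that a normal evoked response would hide.
3. Compare driver/+ and construct-only larvae with wild type. The first comparison measures how hard the baseline is already compensating, and the second detects leaky expression or insertion effects.
4. Judge the construct against driver/+. Using wild type would assign the driver's effects to the Rab. Insisting on a difference from both would lose constructs that cancel compensation and so restore wild-type quantal content.
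5. Calculate m and q, the experimental quantal size and content divided by their driver/+ values, to grade the response. When m drops, full compensation requires q ≈ 1/m. Thus, for m = 0.8, a q near 1.25 is full, a q between 1 and 1.25 is partial, and a q of 1 or less shows no further compensation. If only q drops, either compensation or baseline release may have been reduced.
6. Rerun every apparent failure at 25°C and confirm expression. Heat together with receptor impairment can abolish compensation without any specific role for the Rab, while cooling can hide a true effect by weakening Gal4.
7. Before reporting a homeostatic defect, show that a similarly severe receptor impairment is compensated under the same conditions. Also check input resistance and bouton number, which can both decline in warm larvae.
8. Log the offset and temperature limit for your stocks. The estimates above come from sparse, low-calcium data uncorrected for nonlinear summation, and the cause of the driver effect is unknown.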